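How much can a system do after it has been turned off? In stationary cultures of the microbe Haloferax, an uninduced gene for a self-assembling fluorescent protein can yield spots in as many cells as an induced one. The spots are much fainter, and probably take very little protein to form.

Similarly, a chloride channel mutation meant to prevent closure of its slow gate still allows frequent closures. These mingle with those of a second, faster gate, which consequently seems to open less readily than it does. In both cases, suppression has been mistaken for elimination.

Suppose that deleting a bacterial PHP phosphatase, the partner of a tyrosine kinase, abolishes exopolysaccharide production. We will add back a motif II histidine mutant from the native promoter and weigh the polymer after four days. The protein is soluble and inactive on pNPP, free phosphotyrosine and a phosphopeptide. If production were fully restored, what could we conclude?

This inference also rests on an assumed zero. The substitution may leak as the promoter does, polymer yield may saturate like the spot count, and, as with the two gates, one function's work would be assigned to another. We would report scaffolding where catalysis was responsible.

Rescue would establish only that the histidine is dispensable. Such a mutant can fail on all three artificial substrates yet dephosphorylate its kinase about as well as wild type at an endpoint, perhaps through helpful protein contacts or sheer time. To go further, mutate the catalytic arginine of motif III, and confirm that two hours with the phosphorylated kinase, under conditions that suit wild type, removes no phosphotyrosine. Then complement, checking abundance and folding. Rescue despite a hyperphosphorylated kinase would favour a noncatalytic role, and no rescue would mean that catalysis is probably needed.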